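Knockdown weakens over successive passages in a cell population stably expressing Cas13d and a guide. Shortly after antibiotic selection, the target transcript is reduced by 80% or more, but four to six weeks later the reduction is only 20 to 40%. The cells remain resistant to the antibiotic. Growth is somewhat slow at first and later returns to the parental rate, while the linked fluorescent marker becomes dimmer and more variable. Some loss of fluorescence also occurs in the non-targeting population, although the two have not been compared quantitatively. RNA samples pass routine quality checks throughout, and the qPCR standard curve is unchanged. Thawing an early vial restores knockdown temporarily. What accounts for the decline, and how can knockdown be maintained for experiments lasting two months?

Most likely, cells expressing little Cas13d are outgrowing the rest, with promoter silencing contributing. Recovering growth suggests a fitness cost, and antibiotic resistance needs little expression.

Compare marker loss quantitatively in both populations. Faster loss with targeting implicates target depletion or collateral cleavage, while equal loss suggests silencing or enzyme burden. Normal RNA quality does not exclude collateral cleavage, so if the target is abundant, check early-passage cells for guide-dependent loss of a freshly transfected, untargeted reporter.

1. Rebuild with doxycycline-inducible Cas13d, expand uninduced, and use the lowest effective dose (try 10 to 1,000 ng/mL).
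2. Limit silencing with an insulated piggyBac vector or safe-harbour integration.
3. Try hfCas13d if the reporter or unrelated transcripts also fall.
4. Bank early vials, maintain selection, and check fluorescence and knockdown weekly.

Continuous induction will still select for escapers, so use staggered two- to three-week cultures where possible. For uninterrupted depletion, periodically sort marker-positive cells alongside controls, or try CRISPRi.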